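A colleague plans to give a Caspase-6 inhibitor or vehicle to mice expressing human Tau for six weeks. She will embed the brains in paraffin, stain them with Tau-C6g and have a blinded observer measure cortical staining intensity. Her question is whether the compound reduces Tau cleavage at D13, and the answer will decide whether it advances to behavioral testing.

The weak point is the endpoint. Tau-C6g stains paraffin brain sections even in wild-type mice, although mouse Tau is described as lacking its epitope. An effective inhibitor could therefore look inactive, and weaker staining need not mean less cleavage. Blinding fixes neither problem.

Before dosing, she should process spare transgenic brain with wild-type brain and a positive control, each with and without primary antibody. Once detection background is corrected, the wild-type sections must be blank. The transgenic signal must then vanish after preadsorption with Caspase-6-digested Tau and survive preadsorption with intact Tau.

A denaturing blot is worth an attempt. She can digest 189 ng of recombinant human Tau with 330 ng of active Caspase-6 for 1 or 4 hours at 37 °C and run it beside 20 µg of lysate, with wild-type lysate and undigested Tau as negatives. The digest is detectable, but detection in brain remains to be demonstrated, so a bandless treated sample would not prove inhibition.

I recommend postponing dosing until this stain passes or another cleavage assay is ready.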